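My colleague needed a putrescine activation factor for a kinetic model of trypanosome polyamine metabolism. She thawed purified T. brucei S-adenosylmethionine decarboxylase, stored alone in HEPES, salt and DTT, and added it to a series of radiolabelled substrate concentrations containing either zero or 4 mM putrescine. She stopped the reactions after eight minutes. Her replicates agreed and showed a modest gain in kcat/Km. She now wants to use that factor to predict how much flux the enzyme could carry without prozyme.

The factor should be remeasured before it enters the model. The protein first met putrescine when the reaction began, yet its full response reportedly takes about two hours at 37°C to develop. Millimolar activator does not guarantee a quick response. Eight minutes could reveal only a small part of a gain expected to be around twentyfold, and the model would then understate the enzyme's capacity. Replicates cannot expose this error because they all share the same timing.

She should prepare two substrate-free portions at 20–40 µM enzyme, give one 4 mM putrescine and the other buffer, and keep both closed at 37°C for two hours. She can then start each reaction with a little warm substrate, maintain the putrescine level, and quench while product formation is linear. The model needs the ratio of the two kcat/Km values from blank-corrected rates.

The evidence for the timing is limited, so her old value cannot simply be rescaled. Sampling both portions over three hours would show whether stimulation levels off and whether basal activity stays unchanged, as reported.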